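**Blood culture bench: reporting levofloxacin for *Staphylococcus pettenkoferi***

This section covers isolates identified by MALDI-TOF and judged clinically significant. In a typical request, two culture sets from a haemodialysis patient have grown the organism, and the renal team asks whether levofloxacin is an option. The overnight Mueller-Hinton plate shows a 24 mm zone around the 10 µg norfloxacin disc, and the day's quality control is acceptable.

1. Compare the zone with this species' usual 36 mm. Clearing the 17 mm screening cutoff is insufficient, because levofloxacin-resistant isolates can measure 22–25 mm.
2. Hold levofloxacin and measure its minimum inhibitory concentration (MIC) when a passing zone is under about 30 mm, as here. The reduction raises suspicion without proving resistance.
3. Consider an MIC at any zone size if the drug may treat bacteraemia, since an error would be costly.
4. Apply EUCAST version 15 to obtain the category. Above 1 mg/L is resistant, while above 0.001 up to 1 mg/L is "susceptible, increased exposure".
5. Check a resistant broth result by gradient strip, because it conflicts with the screen. If confirmed, report resistance.
6. Enter "not determined", with an explanation, if no MIC is obtainable, so that nobody assumes the drug will work.
7. Periodically plot zones against MICs for this species, using one isolate per patient. The 30 mm trigger is unvalidated and should sit near the lower edge of our main cluster.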